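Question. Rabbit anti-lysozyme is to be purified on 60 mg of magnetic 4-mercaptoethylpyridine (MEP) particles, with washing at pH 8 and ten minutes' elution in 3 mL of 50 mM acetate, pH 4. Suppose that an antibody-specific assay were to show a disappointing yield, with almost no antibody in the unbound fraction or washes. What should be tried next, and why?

Model answer. Failed capture is the obvious suspect, but the nearly empty unbound and wash fractions exclude it.

The elution asks one portion of dilute liquid to unload a concentrated solid. Under such conditions the eluent's capacity can become limiting, even when its nominal pH is right. With particles at 20 mg/mL, most of this antibody is likely still bound, and a series of ever more acidic weak buffers could waste the sample.

In dense MEP batches, raising acetate strength can be more effective than dropping below pH 4. Release can climb from under 20% at 50 mM to around 75% at 0.5 M, although purity suffers. The cause is probably buffering, salt-weakened binding or both, and findings vary among laboratories, so verify the gain.

Divide the loaded particles and test 0.05 to 1 M acetate at pH 4, keeping 20 mg/mL and ten minutes. Follow antibody with the specific assay and albumin by SDS-PAGE. Select the lowest adequate strength, and repeat the elution if dilution is acceptable.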